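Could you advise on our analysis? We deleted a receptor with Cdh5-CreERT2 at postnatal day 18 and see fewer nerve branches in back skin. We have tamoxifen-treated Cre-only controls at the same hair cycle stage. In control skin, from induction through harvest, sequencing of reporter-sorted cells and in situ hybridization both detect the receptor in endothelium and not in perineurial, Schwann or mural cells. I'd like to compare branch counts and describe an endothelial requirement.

Go ahead with that comparison. This driver also recombines perineurium, which makes nerve phenotypes ambiguous when those sheath cells express the targeted gene and lose it. Your expression data show that, among the recombined populations, only endothelium has the receptor to lose. You therefore don't need a second driver to separate them.

Confirm endothelial deletion, count branches blind to genotype, and compare mutants with your stage-matched controls, treating each mouse as one replicate. If the difference holds, report that the receptor is required in endothelium for normal cutaneous nerve branching.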